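When a control leaves out a reagent altogether, it cannot tell the reagent's special activity from the other consequences of adding it.

Consider an enzyme that removes phosphate from peptides on a slide. Spots that stain less than on a buffer-treated slide are scored as its targets. Yet a disabled enzyme can produce many such hits. The reason is unknown, but evidently adding the preparation and supplying its activity are different things.

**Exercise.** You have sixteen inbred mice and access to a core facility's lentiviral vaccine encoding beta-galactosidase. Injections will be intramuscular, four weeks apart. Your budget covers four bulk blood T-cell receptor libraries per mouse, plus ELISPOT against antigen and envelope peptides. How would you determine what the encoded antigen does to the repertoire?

**Solution.** It is tempting to vaccinate all sixteen and compare with baseline. But baseline blood, like the buffer slide, has met none of the preparation. Responses to particles and producer-cell residues probably lower diversity too, so you would overestimate the antigen's effect. The equivalent of the disabled enzyme is a vector with no antigen insert.

Such an empty vector can depress diversity about as far as the vaccine, around tenfold. This can happen even when ELISPOT finds almost nothing against the envelope and plenty against the antigen, so the controls must actually be sequenced.

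Assign eight mice to each vector, matching production, dose, route and schedule. Sample before and after both injections, downsample equally, and calculate D = exp(−Σ p ln p) from clonotype frequencies p. Compare log10(D_after/D_before) between groups. Similar drops need not mean that vaccination failed, so also test V/J usage and the fraction occupied by clonotypes above 1%, which may be more discriminating.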